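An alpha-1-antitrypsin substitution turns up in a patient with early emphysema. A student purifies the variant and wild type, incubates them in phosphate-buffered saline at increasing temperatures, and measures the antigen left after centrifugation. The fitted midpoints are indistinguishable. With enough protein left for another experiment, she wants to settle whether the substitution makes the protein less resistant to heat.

Repeat the heating with both proteins, each with and without 30% Ficoll.

1. Why is the first result insufficient? Dilute saline lacks the cellular crowding that encourages self-association, so an unstable variant can look normal.

2. What should she calculate? She should subtract wild type's midpoint from the variant's in each medium, then subtract the saline gap from the Ficoll gap. A reliably negative answer reveals a weakness that saline missed.

3. Would that prove crowding responsible? No, supporting evidence is limited, so she should titrate Ficoll and compare dextran and sucrose.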